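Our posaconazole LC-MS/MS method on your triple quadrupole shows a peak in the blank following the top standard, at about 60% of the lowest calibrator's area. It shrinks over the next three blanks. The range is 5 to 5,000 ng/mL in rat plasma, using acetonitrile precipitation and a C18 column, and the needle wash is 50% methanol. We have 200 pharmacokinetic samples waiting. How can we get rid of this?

This is carryover, most likely because 50% methanol is too weak a wash for posaconazole. Try equal parts acetonitrile, methanol, isopropanol and water with 0.5% formic acid, washing longer before and after injection. You need the blank at or below 20% of the lowest calibrator.

If it persists, follow a top standard with a gradient run without injection. A peak suggests the column, so add two minutes at 95% organic or cycle between high and low organic. Otherwise, inspect the needle seat and rotor seal, replacing them if worn.

Confirm with three pairs of top standard and blank before starting. As a fallback, lower the top calibrator to 1,000 ng/mL and dilute higher samples, with dilution QCs. Run each profile in time order, with blanks between high and expected low samples.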